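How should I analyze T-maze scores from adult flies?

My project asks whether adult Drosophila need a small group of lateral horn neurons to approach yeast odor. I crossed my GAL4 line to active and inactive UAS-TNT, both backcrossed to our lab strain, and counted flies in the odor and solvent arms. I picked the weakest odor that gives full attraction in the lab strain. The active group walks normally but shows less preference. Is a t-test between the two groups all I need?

That test can show that the genotypes differ, but they differ in both silencing and the TNT stock they inherited. In larvae, the active strain can apparently reduce odor attraction with no driver present, even at a dose giving full wild-type attraction. Leaky expression and insertion effects are possible, unproven explanations. Your precautions exclude neither, since inactive TNT cannot leak active protein, the insertion survives backcrossing, and a fly can walk well while smelling poorly.

The evidence comes from one larval odor assay, so there is no correction factor for your maze. Here is how to check.

1. Add two crosses, mating each TNT line to your lab strain. You now have each TNT form with and without the driver.

2. Test the three unsilenced genotypes over a range of odor concentrations. Fix the lowest at which all are strongly and similarly attracted, before running more silenced flies. Take the most care here, because a weak response in driverless active-TNT flies leaves little room to detect silencing. If they behave normally at your present dose, keep it.

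3. Run all four genotypes in the same sessions. Score each independent batch as (O − S)/(O + S), where O and S are the odor and solvent counts. Use the pilot's variability to choose the number of batches.

4. Fit a two-way ANOVA on driver presence and TNT form. In post-hoc tests, silenced flies must score below both driver with inactive TNT and active TNT alone.

5. Report (driver with active − driver with inactive) − (active alone − inactive alone), with its confidence interval.

6. Verify that active TNT under an unrelated driver spares attraction, and confirm without TNT if possible.

If the active strain loses as much attraction alone as with your driver, you have not shown a role for these neurons. Any positive conclusion applies only to the tested concentration. Until the full set is done, report just a genotype difference.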